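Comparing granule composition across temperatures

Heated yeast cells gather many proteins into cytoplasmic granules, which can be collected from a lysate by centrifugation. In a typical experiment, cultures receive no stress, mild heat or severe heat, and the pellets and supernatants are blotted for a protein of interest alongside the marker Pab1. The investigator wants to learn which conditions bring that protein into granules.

A granule protein reaches the pellet only if its association survives extraction. After mild heat, some components can detach while Pab1 still sediments, making unequal stability resemble selective recruitment. Therefore, prepare crosslinked samples alongside native ones. Between stress and lysis, treat cells with 1% formaldehyde for an hour on ice, then quench with 0.1 M glycine. Compare pellet-to-supernatant ratios with those of similarly treated unstressed cells. Enrichment that requires fixation suggests a labile association, provided foci are visible. That microscopic check matters because the approach is not widely validated.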